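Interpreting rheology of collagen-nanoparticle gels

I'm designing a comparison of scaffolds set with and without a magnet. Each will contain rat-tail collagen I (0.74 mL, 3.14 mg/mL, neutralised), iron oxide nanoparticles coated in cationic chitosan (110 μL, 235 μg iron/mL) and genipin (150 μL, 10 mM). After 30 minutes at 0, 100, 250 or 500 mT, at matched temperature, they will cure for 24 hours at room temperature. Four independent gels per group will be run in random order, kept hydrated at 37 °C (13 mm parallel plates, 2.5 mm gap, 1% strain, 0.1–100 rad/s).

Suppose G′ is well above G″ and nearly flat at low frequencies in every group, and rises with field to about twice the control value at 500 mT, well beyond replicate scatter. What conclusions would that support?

My first question is whether 1% strain measures these networks without changing them. Collagen does stiffen under strain and can eventually yield, but at roughly 2.3 mg/mL that usually begins at several percent strain or more. To manufacture a twofold difference, the groups would need strongly different nonlinear responses already at 1%. That is unlikely, and an amplitude sweep on spare control and 500 mT gels would confirm the margin.

Next I consider inertia, since these are soft gels in a wide gap. Density times frequency squared times gap squared gives a rough inertial scale of 60 Pa at 100 rad/s, so the top of the sweep could be distorted. At 1 rad/s it is only about 0.006 Pa, far too small to explain a difference between the low-frequency plateaus.

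I also wonder about slip or uneven contact with the small plates. Either could bias the absolute moduli, but it would have to track field strength across independently prepared, identically formulated gels to produce this trend. I see no good reason for that, particularly with temperature and hydration matched.

I would conclude that all groups form predominantly elastic, solid-like gels over the measured timescales, and that applying the field during setting increases this formulation's small-strain shear stiffness, roughly doubling it at 500 mT. A change in network organisation is a reasonable explanation, although rheology alone doesn't identify it. Claiming fibril alignment would require imaging, and attributing the effect specifically to the nanoparticles would require particle-free gels set in the same fields.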